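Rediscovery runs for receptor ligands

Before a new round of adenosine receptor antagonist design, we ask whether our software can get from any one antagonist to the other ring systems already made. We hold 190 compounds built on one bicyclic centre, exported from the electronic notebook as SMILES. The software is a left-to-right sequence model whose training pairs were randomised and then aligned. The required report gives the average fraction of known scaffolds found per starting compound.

1. **Make every input begin with the shared bicycle.** This matters more than any decoder setting. Aligned pairs tend to share their first tokens, and the model seems to have learned to leave early atoms alone. An exported string that starts in an outer ring therefore invites it to keep that ring and alter the centre. Scattering starting atoms across the molecule carries the same risk.

2. **Find those strings by shuffling and filtering.** Define the bicycle as a substructure query. Repeatedly apply RenumberAtoms in RDKit, rematch the query and write SMILES with canonical=False. Accept a string when the matched atoms lead _smilesAtomOutputOrder. Checking only the first atom is inadequate, because the path may leave the bicycle halfway. Where interruption is unavoidable, favour the earliest completion.

3. **Carry forward one string per antagonist.** Dividing the budget among several might help, but is untested.

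4. **Preload the opening core tokens if the decoder allows it.** Expect a modest extra benefit. Read the prefix first, since any substituent it includes is frozen and any attachment point it closes is lost. Leave decoding free if the bicycle is allowed to change.

5. **Draw several thousand samples per compound.** Begin with multinomial sampling at temperature 1.2, pruning strings that can no longer be valid. Recall can still be climbing at 5,000 outputs.

6. **Calculate the reported fraction.** Reduce everything to Bemis–Murcko scaffolds. With N known scaffolds, each input scores the number of other known scaffolds it recovers divided by N − 1. Report the mean, and keep pooled recovery apart because it can hide weak individual inputs.

7. **Verify the benefit locally.** This advice has had little testing and does not extend to canonical-only models. Take a small subset at full budget, and cross canonical, randomly rooted, core-first and prefixed inputs with both sampling and beam search. Look for more intact bicycles as well as higher recall.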